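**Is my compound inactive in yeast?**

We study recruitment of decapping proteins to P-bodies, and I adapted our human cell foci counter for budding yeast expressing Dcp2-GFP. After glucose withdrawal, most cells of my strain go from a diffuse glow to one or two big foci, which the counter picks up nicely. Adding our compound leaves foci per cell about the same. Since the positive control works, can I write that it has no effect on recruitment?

**Accepted answer:** Not yet. Your control shows that the counter notices foci appearing. However, a big focus holding half as much Dcp2 is still one focus, so partial inhibition could go unseen.

With that morphology, base your conclusion on two other per-cell values: the combined area of all foci, and their mean brightness divided by that of the remaining cytoplasm. Keep large foci when segmenting. Report the share of cells with none (zero area, undefined ratio). In healthy cells, smaller and dimmer foci support reduced recruitment at that time, even with identical counts.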